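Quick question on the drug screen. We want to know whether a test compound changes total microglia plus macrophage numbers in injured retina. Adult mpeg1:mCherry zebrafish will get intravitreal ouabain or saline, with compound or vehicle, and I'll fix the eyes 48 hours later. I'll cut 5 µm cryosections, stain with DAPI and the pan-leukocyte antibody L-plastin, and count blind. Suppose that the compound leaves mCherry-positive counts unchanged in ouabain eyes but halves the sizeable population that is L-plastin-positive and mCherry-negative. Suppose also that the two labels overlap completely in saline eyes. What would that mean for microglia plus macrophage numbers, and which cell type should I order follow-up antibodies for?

The counts record cells with detectable mCherry and cells with L-plastin, whereas the question concerns a lineage. Equating the two requires every microglial cell and macrophage to display the reporter after injury. Complete overlap in saline eyes establishes this only for resident microglia in an undamaged retina. It says nothing about newly recruited or strongly activated cells.

At 48 hours after ouabain, the retina contains dying neurons, activated microglia and infiltrating phagocytes. Recent arrivals may express mpeg1 weakly or may not have accumulated enough mature mCherry, and activation can alter promoter activity. L-plastin would label these cells regardless. The negative population can therefore contain the very cells the screen aims to count.

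The competing reading is another leukocyte type. Neutrophils are L-plastin-positive and reporter-negative, but they generally respond early and transiently to sterile injury, making them a less convincing explanation for a sizeable population at two days, when debris clearance dominates. Lymphocytes are also unlikely to dominate so early. Thin sections could separate a nucleus from its labelled processes, but that should also produce mismatches in saline eyes, and blinding deals with scoring bias.

Unchanged mCherry counts consequently do not establish an unchanged total. If the negative cells are mostly macrophages and make up, for example, 40 percent of leukocytes, halving them lowers the total by about 20 percent. Simple reporter induction would instead raise mCherry counts as the negative pool fell, which is not the supposed result.

The compound most likely reduces total microglia plus macrophages by depleting a reporter-negative subset, although that identity is unproven and confidence is moderate. Order antibodies for macrophages and microglia, using a zebrafish-validated marker independent of mpeg1, such as Mfap4. Include an Mpx co-stain to exclude neutrophils before reporting the reduction as established.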